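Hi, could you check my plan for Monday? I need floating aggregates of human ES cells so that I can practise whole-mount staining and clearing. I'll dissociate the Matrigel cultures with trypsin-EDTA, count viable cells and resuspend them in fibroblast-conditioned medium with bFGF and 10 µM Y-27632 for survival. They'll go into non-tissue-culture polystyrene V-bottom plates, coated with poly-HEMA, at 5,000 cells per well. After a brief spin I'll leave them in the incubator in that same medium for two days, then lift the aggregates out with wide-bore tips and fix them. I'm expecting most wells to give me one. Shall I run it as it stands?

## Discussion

Will the cells survive being made into a single-cell suspension? That is the usual weak point with human ES cells. Trypsin is fairly harsh, but you have 10 µM Y-27632 present from plating and you are counting viable cells. Five thousand per well leaves room for some loss.

Can they stick together afterwards? Trypsin with EDTA strips E-cadherin, but living cells replace it within hours. The medium supplies calcium, and the spin puts the cells in contact. Two days should be enough for compaction. I take your resuspension step to include the normal quench and removal of trypsin.

Does your medium change anything compared with a usual embryoid body setup? Conditioned medium contains matrix proteins secreted by the fibroblasts, and a little Matrigel may carry over. Those could coat bare polystyrene, even the untreated kind. With ROCK inhibitor present, the cells might then attach and spread instead of balling up. But your wells are not bare. Poly-HEMA resists protein adsorption and cell attachment, so that risk is small.

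Does it matter that bFGF and conditioned medium hold back differentiation? It would for a lineage experiment. You only need compact objects to stain and clear, and undifferentiated cells aggregate well.

Will they be a workable size? I expect roughly two to three hundred micrometres across. That is small enough to avoid a substantial dead core in two days, and large enough to see and lift with a wide-bore tip.

I find nothing here that calls for a change. I am fairly confident that most wells will give you one aggregate, perhaps with some loose debris around it. Yes, run it on Monday as it stands.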